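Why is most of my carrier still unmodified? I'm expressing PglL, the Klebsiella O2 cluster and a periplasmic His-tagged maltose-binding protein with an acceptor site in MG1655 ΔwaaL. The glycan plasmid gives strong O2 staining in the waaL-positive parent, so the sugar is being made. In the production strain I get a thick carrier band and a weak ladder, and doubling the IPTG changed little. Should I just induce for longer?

Your staining proves synthesis, but efficient transfer also depends on the host. MG1655 lacks O-antigen because of a broken wbbL. The neighbouring genes are still there, and they can interfere with a foreign pathway even once waaL is gone. Longer induction will not remove them.

Put a number on the problem first, since some waaL-only systems glycosylate very well. Using an unsaturated anti-His blot, subtract background and calculate whole ladder/(whole ladder + bare carrier). The ladder should react with O2 serum and disappear without PglL.

If the fraction really is low, knock out the five genes from wbbH through wbbL using Lambda Red, then remove the marker. Leave wecA alone, because it initiates your glycan. With PglL and O2, conversion can go from around a tenth to most of the carrier. Nobody has pinned down the responsible gene, and your carrier may behave differently.

To check, grow old and new strains side by side with the same plasmids and induction. Assay purified conjugate sugar per litre too, since reduced carrier expression can flatter the fraction. If conversion stays low, investigate glycan supply and PglL expression.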